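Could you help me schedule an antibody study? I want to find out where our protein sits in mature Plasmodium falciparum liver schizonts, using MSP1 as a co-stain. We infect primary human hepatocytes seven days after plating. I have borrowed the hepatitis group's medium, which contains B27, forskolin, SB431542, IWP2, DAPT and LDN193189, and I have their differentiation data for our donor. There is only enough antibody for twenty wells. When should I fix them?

Plan on days five and seven, but settle the medium before spending any antibody. Your borrowed cocktail suits hepatocytes and hepatitis B, yet it is likely to leave you fewer, smaller schizonts than B27 alone. In a poorly developed parasite, a late protein could appear absent.

1. Set up a pilot in serum-free Williams' E with B27. Include unsupplemented base, 0.5 µM IWP2 alone, 10 µM SB431542 alone and the borrowed recipe. Both single compounds improve MSP1, but their presence in the cocktail does not mean it inherits that benefit.

2. Use a common donor and sporozoite batch. Feed daily from the day after plating, and restore the additives after the three-hour inoculation.

3. At both time points, score MSP1, HSP70 area, DNA, schizont counts and host nuclei. Aim for 100 schizonts per well in three independent runs, since evidence on the cocktail is thin beyond day five.

4. Retain the cocktail only if it surpasses the base and the better single additive. I expect you will choose IWP2.

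Then stain your twenty wells under whichever medium and day provide the most mature schizonts.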